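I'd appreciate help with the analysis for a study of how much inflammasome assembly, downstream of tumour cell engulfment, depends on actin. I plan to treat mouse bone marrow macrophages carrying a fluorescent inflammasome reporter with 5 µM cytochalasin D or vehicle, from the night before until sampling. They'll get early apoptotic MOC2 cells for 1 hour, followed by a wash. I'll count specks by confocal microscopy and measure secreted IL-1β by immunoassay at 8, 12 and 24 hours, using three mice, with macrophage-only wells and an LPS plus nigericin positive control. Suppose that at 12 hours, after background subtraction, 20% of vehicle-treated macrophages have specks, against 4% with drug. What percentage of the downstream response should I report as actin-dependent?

The arithmetic gives (20 − 4)/20, or an 80% reduction, but assigning it to a downstream step requires both groups to have engulfed comparable amounts of tumour material.

That is very unlikely here. Engulfment requires actin polymerisation, and 5 µM cytochalasin D is present before and throughout feeding. It should block most uptake, after which the wash removes most uneaten cells. An 80% fall in uptake, entirely plausible at this dose, could explain the whole result even if assembly needed no actin. IL-1β would fall for the same reason.

Prolonged exposure could also detach or injure macrophages. This may add to the difference, but is probably secondary to losing the stimulus.

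No downstream actin-dependent percentage can be reported from this design. The supported statement is that continuous cytochalasin D reduced speck-positive cells by 80%, probably largely by preventing engulfment. To test the downstream step, macrophages should first be fed labelled MOC2 cells and washed, and only then given drug or vehicle. Specks should be scored among viable or recently pyroptotic macrophages with comparable internalised cargo, including a baseline at drug addition. LPS plus nigericin, with and without drug, would test for a general effect on assembly.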